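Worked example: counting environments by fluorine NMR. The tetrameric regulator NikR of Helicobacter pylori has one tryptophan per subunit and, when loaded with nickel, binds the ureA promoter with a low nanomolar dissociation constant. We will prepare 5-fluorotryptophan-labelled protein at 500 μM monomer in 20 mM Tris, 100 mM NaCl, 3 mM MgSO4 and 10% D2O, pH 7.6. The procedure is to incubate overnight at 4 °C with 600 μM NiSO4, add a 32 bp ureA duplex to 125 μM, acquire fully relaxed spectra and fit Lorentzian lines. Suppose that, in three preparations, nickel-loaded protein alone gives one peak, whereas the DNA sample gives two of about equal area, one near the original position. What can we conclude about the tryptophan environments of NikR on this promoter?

Each tetramer carries four fluorine labels, and in fully relaxed spectra the peak areas count the labels in each environment. The single peak without DNA means that the four are equivalent, or average rapidly, at the available resolution. Two equal peaks with DNA could represent either two pairs within each complex or two populations of protein.

The second possibility deserves a calculation, because a peak near the original position is just what unbound protein would give. However, 500 μM monomer is 125 μM tetramer, so there is one duplex per tetramer. For an illustrative dissociation constant of 5 nM, the free tetramer concentration is approximately the square root of 0.005 μM times 125 μM. That is roughly 0.8 μM, or less than 1% of the protein. Leaving half unbound would require a dissociation constant near 60 μM, about ten thousand times weaker, or a twofold error in the ratio of usable DNA to protein. Ordinary concentration errors of 10–20% would only skew the areas.

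Incomplete nickel loading could also leave an inactive population. Here, though, there are 1.2 nickel ions per high-affinity site, an overnight incubation and magnesium to support DNA binding. The single starting peak and the repeated equal split give no reason to suspect that half the protein is inactive.

The supported conclusion is that promoter-bound NikR has two resolvable, about equally populated tryptophan environments, most simply two subunits in each. One pair resembles the DNA-free protein in chemical shift, while the other experiences a changed environment, and any exchange between them is slow relative to their frequency separation. This fits a reduction in the tetramer's apparent symmetry on binding DNA, although the spectrum does not identify which subunits form each pair or what structural change distinguishes them.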